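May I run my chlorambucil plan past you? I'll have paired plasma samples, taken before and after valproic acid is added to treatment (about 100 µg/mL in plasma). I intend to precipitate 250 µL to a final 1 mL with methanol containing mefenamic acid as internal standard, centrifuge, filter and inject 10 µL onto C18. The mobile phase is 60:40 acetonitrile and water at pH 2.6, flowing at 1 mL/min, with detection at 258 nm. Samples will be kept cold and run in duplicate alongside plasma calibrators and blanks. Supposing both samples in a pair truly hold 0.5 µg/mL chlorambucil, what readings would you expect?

My first question is whether valproic acid could add to either peak, since it is present at 200 times the chlorambucil concentration. It is a saturated branched fatty acid with essentially no absorbance at 258 nm, whereas chlorambucil and mefenamic acid both have strongly absorbing aromatic systems. Even if it coeluted, it should contribute almost nothing. Its unsaturated metabolites can absorb more, but they are much less abundant and would also have to coelute. The roughly 0.25 µg of valproate injected is far too little to overload an ordinary analytical column.

Next I wonder about protein binding, because both drugs bind albumin and valproate could raise the free fraction of chlorambucil. That might matter in the patient, or in an assay of ultrafiltrate. Here, three volumes of methanol denature the proteins and release bound drug, so the measurement is of total chlorambucil. Displacement could only bias the comparison if much of the drug normally stayed with the pellet, which is unlikely in 75% methanol. The plasma calibrators also account for routine recovery losses.

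Finally I check the signal size. The fourfold dilution gives 0.125 µg/mL, so 10 µL delivers 1.25 ng. As a rough estimate, that produces a peak of a few tenths of a milliabsorbance unit, which is small but measurable with a quiet detector. I would expect it to affect precision without favouring either sample, and I would have the calibrators extend below 0.5 µg/mL.

I expect both samples to read about 0.5 µg/mL after calibration, with similar chlorambucil-to-internal-standard ratios and no systematic shift from valproic acid. Scatter of roughly 10 to 15%, or about 0.43 to 0.58 µg/mL, would be unsurprising. With prompt, cold handling to limit chlorambucil hydrolysis, the plan is suitable for comparing total plasma concentrations.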